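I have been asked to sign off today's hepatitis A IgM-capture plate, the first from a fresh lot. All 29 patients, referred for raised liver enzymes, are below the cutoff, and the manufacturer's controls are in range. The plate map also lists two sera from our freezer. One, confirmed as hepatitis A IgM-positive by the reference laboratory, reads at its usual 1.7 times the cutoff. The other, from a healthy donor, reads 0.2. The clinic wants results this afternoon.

Could this plate have detected a case? I would doubt that if the manufacturer's controls were my only evidence, since some kits use biotinylated IgM, which gives signal even after the antigen or detection antibody has failed.

Here, though, our confirmed hepatitis A serum read positive on the same plate. It needs every reagent to work, and it is weak enough that a substantial loss of signal should have shown. Its value is unchanged, so I have no reason to repeat anything. I will sign off all 29 as hepatitis A IgM not detected.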